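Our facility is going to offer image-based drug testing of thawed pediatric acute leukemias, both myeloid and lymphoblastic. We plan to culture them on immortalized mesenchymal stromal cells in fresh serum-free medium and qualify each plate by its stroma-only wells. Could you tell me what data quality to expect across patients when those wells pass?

Your potencies come from counting cells on a layer that the sample itself can detach. Expect most screens to hold, but some to develop holes, clumps and scattered counts while stroma-only wells pass. Inspect cocultures before dosing and at readout, and distrust strongly detached ones.

For affected myeloid samples, suspend thawed cells in centrifuged medium conditioned on stroma for three days, and add it as one third of the final volume. Detachment drops markedly, though not to zero. For lymphoblastic samples, try that first, splitting one aliquot between both media, and adopt it if only the fresh-medium layer lifts.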